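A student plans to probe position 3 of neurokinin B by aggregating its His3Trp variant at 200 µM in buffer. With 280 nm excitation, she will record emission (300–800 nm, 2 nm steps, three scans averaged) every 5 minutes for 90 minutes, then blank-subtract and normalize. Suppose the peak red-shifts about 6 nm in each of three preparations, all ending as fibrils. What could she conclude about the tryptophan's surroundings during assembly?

Her comparison is between the same peptide early and late in assembly, so the instrument's wavelength response cancels. What matters is whether anything besides the tryptophan's surroundings changes the spectrum's shape over those 90 minutes.

One possibility is drift from incubation and repeated illumination, since the last spectrum comes after more than 50 scans. Ordinary bleaching mainly lowers intensity, which normalization removes. Oxidation products such as N-formylkynurenine emit much further to the red and would tend to add a shoulder above 400 nm. Moving the main peak by 6 nm would take substantial conversion, which is unlikely with a normal fluorimeter lamp, and modest temperature drift would also be too small. An aliquot kept dark and read only at the end would confirm this.

The buffer blank also cannot cancel scattering from growing fibrils. Stray excitation light raises the blue edge, which works against her shift, while turbidity preferentially removes blue emission and could imitate it. As a rough estimate, however, 6 nm would need an optical density of around 0.4 or more along the emission path, meaning a plainly cloudy sample. At about 0.25 mg/mL of peptide, I would expect nearer 1 nm unless it clumps heavily. The tryptophan's own strong absorbance at 280 nm affects brightness with little effect on peak position, and the second-order scatter at 560 nm is well clear of the band.

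She can reasonably conclude that the environment of residue 3 changes during assembly, with the emitting tryptophans experiencing, on average, more polar surroundings than at the start. That fits greater contact with water or rearranged charges nearby, including Asp1 and Asp4, and argues against simple burial in a dry core. The shift alone does not establish aromatic stacking, and it describes the His3Trp variant, whose packing may differ from that of native neurokinin B.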